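A plant breeder would naturally assume that a good resistance gene greatly improves the overall disease score. Yet a gene can sharply reduce virus levels and yellowing while the leaves curl almost as badly as ever. Curling then dominates the score. In general, whatever stays unchanged in a composite measure obscures whatever responds.

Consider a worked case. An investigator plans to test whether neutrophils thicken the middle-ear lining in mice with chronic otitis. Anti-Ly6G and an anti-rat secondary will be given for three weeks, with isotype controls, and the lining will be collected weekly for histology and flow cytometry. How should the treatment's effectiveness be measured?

The total neutrophil count is the composite here, and any subsets correspond to the separate symptoms. Suppose that one subset makes up 40% of cells and falls by 95%, while the rest are untouched. The total falls by only 38%, suggesting a weak, general effect.

In nasal mucosa, prolonged treatment can reduce Siglec-F+ neutrophils more dependably than Siglec-F− neutrophils. The mechanism is unknown and laboratories report mixed results, so in the ear this is a possibility to test. Identify neutrophils by intracellular Ly6G, and see whether control ears contain both subsets. If so, count each at every harvest and calculate its depletion as 100 × (1 − mean treated count / mean time-matched control count).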